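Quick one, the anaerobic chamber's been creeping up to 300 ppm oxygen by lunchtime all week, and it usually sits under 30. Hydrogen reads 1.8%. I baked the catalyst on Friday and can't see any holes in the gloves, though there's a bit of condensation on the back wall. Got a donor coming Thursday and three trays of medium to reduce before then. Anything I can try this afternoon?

Bring the hydrogen up first. At 1.8% it's low, and the catalyst needs it to remove the oxygen that each airlock cycle lets in. Check that the mixed gas cylinder has pressure and is the right one, then partly evacuate and refill the chamber with your usual 5% hydrogen mix until it reads about 2.5 to 3.5%, staying below 4%. Oxygen should fall within an hour or so.

Damp catalyst is the next suspect, as the condensation suggests Friday's bake may already have been undone. Swap in a spare or rebake it, typically for two hours at 125 to 200 °C according to your manual. Wipe the wall, add fresh desiccant, cover open liquids and check that the fan runs. If cultures have been producing sulfide, the catalyst may be poisoned and need replacing, with activated charcoal added to protect the new one.

Once you've done both, leave the airlock shut for two hours. If oxygen stays low and only climbs with transfers, check the airlock's vacuum and purge gas, add a cycle and batch your loads. If it climbs untouched, or the chamber sags overnight, look for a leak. Inflate it slightly and go over the cuffs, door seals and cable ports with a hydrogen detector or soapy water, since pinholes are rarely visible.

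Put the medium in as soon as the reading settles, with lids loose, ideally by Tuesday to give it 48 hours. Bring Thursday's plastics in too, because they release oxygen for a day or more. A tube of medium with resazurin alongside should turn colorless, showing that it's reducing.

If the chamber isn't holding by Wednesday morning, reduce the trays in anaerobic jars with sachets, or boil liquid medium, cool it under oxygen-free gas and seal it in serum bottles with 0.5 g/L cysteine hydrochloride. Either lets you keep the donor appointment.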